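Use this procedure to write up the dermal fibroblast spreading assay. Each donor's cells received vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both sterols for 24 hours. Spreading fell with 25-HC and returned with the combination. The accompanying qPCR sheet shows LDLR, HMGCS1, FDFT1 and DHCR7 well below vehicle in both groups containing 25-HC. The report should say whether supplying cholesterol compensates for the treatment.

1. Accept the usual reading that cholesterol probably bypassed the block, because the rescued fibroblasts still have low SREBP-2 target expression. Such rescues become ambiguous when cholesterol turns those genes back on, since the inhibition itself may then have disappeared. The qPCR sheet shows that this did not happen, so proceed with the data in hand.

2. Average cell area within each well and then within each donor and treatment. Donors are the independent replicates, and counting individual cells would exaggerate precision.

3. Subtract each donor's mean area with 25-HC from the mean area with both sterols. Report the average difference and its confidence interval, which together describe the size of the rescue.

4. Plot vehicle and cholesterol alone beside those groups, so that readers can see whether the supplement affects spreading by itself.

5. State that cholesterol restored spreading despite continued repression of its synthesis and uptake genes, consistent with replacement of a needed product. Keep the claim to this formulation and exposure time, and describe depletion only if cholesterol content was measured.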